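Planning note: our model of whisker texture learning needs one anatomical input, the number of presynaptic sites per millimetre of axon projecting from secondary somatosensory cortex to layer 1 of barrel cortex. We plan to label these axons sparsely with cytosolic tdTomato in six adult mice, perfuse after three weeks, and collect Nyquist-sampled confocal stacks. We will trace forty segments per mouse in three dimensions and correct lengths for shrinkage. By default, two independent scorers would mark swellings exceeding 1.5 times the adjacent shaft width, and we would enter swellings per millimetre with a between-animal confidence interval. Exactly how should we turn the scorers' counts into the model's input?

The scorers will measure swellings per millimetre, whereas the model needs presynaptic sites per millimetre. The denominator is sound, since three-dimensional tracing avoids foreshortening and shrinkage is corrected. Sparse labelling limits confusion between axons, and a between-animal interval respects the true sample size of six.

The numerator is less secure. Cytosolic tdTomato reports axonal volume, so a mitochondrion or fixation-induced bead can be counted without containing a synapse. Conversely, a synapse on a barely thickened shaft is missed, and a bouton with two active zones counts once, although studies disagree on how common these mismatches are. Imaging adds another distortion, because many shafts are thinner than the confocal resolution limit. A 0.3 µm bouton on a 0.15 µm shaft can blur to below the 1.5-fold threshold, even with Nyquist sampling.

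These errors act in opposite directions, but nothing requires them to cancel. Both scorers and all six mice share them, so excellent agreement and a narrow interval could surround the wrong value. A comparison between groups might tolerate that bias, but an absolute density carries it straight into the model.

A conversion factor must therefore be measured. Immunolabelling would help, although puncta in dense layer 1 neuropil are easily assigned to the wrong axon. Correlative volume electron microscopy is more decisive. A random subset of scored segments from at least three mice should be reconstructed continuously, including the shafts between swellings and any stalked boutons, counting every vesicle-associated active zone. Dividing that total by the scorers' mean swelling count on the same stretches gives sites per scored swelling.

Entering raw swelling density would risk a systematic error of unknown size and direction. For each mouse, divide the scorer-averaged count by total corrected length, then multiply the mean of the six densities by the measured factor. Enter that product, with an interval that includes both between-animal and calibration uncertainty.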